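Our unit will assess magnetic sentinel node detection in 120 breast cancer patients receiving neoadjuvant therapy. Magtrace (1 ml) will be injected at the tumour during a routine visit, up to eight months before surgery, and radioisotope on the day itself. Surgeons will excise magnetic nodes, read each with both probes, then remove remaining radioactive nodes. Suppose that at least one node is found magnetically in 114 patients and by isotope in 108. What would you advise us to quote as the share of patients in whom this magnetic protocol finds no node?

The relevant count is the number of patients in whom the magnetic search yields no node, which is 120 minus 114, or six. The isotope's 12 failures describe the comparator and do not enter that calculation.

One concern is that, over as much as eight months, iron oxide could clear from the sentinel nodes or move to nodes further downstream. The particles are taken up by nodal macrophages and tend to persist for months, so extensive clearance is unlikely. More importantly, any clearance severe enough to leave no detectable node is already counted among the six failures. Downstream spread, or drainage altered by treatment, could change how many nodes are labelled and whether the two tracers mark the same ones. That bears on concordance and staging accuracy, but it does not change whether a magnetic node was found.

A second concern is that the isotope could flatter the magnetic result by leading surgeons to nodes that prove magnetic only after removal. Each patient credited in that way would understate failure by about 0.8 percentage points, so a handful would matter. Here, however, magnetic nodes are excised first and the remaining radioactive nodes are sought afterwards. With that order followed, the 114 represent detection by the magnetic method itself.

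The figure to quote is therefore 5% (6 of 120), with an exact 95% confidence interval of roughly 2% to 11%. It should be described as the rate of failure to find any node magnetically, with the actual injection-to-surgery intervals stated. The isotope's corresponding figure is 10% (12 of 120), although these totals alone do not establish magnetic superiority. The 5% is also distinct from the false-negative rate for nodal metastasis, which this count does not measure.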